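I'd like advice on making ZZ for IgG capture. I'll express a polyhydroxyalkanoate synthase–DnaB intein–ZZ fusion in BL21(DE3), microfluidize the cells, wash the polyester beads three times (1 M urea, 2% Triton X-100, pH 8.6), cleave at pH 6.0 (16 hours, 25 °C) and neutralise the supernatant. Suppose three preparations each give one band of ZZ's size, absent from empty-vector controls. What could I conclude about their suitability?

The synthase anchors the fusion to polyester granules as they form inside the cell. Washing at pH 8.6 removes host material while limiting intein cleavage, and lowering the pH to 6.0 releases ZZ, leaving the synthase and intein on the beads. ZZ itself consists of two small three-helix domains derived from protein A. They fold quickly and independently, and need no disulfides or cofactors.

Could this processing leave you with protein of the right size that no longer binds? It would have to unfold ZZ irreversibly, and these conditions are far too mild for that. Urea at 1 M is well below the concentration needed to unfold these domains, Triton X-100 is nonionic, and pH 6 at 25 °C overnight is gentle for a ligand family routinely cycled through pH 3 elutions. The fusion is also an unlikely problem, since ZZ is widely used as a soluble fusion tag and is released from its partner here.

You can conclude that the method reproducibly yields soluble protein consistent with ZZ, pure to the sensitivity of your stain, and you should expect it to be suitable for IgG capture. The empty-vector controls support its origin from your construct. Go ahead and immobilise it, load IgG near neutral pH, and elute at about pH 3 into neutralising buffer. That first run will give you the binding capacity, with strong capture expected for rabbit IgG and human IgG1, IgG2 and IgG4.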